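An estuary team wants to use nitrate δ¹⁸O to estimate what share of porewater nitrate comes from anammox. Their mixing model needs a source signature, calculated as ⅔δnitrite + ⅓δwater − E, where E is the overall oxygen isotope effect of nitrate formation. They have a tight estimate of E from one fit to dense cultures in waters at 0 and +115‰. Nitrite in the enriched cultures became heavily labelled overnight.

**1. Is E ready for calculating the share?**

It is not. With rapid nitrite–water exchange, model errors can make fitted E vary with the label. Joint fitting hides that bias and passes it into the source signature.

**2. What must come first?**

The team should incubate four graded waters in triplicate, estimate E bottle by bottle, and plot it against δwater. Pooling is justified only without a trend.

**3. How should they report the share if E drifts?**

They should calculate it with near-natural estimates, which may still be biased, and show how it changes across E's full range.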